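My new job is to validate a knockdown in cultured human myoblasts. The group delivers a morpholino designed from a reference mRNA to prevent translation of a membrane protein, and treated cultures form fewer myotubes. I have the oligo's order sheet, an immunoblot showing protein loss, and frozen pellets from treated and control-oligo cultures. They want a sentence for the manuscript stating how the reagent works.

I cannot write that sentence from the blot, because faulty splicing would also remove protein. The reference mRNA hides the exon boundaries that the oligo meets in the nucleus.

First I will locate the target in the genome. If it falls wholly inside an internal exon, that exon may be skipped, even if the target includes the AUG or lies in the 5′ UTR. If it crosses a junction, I will count consecutive matches on each side. About 12 can be enough to cause intron retention, presumably by obstructing the splicing machinery. Support for that is narrow and sets no minimum length, so these cells must supply the answer.

Next I will confirm that the pellets received the concentration used in the fusion assay, extract RNA, and run RT-PCR. For a junction, the primers go in the two adjoining exons. For an internal exon, they go in its upstream and downstream neighbours. Retention gives the normal length plus the intron, and skipping gives the normal length minus the exon. A partial effect leaves a normal band too. A long intron may not amplify, so it gets an additional primer inside it.

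Genomic DNA and ordinary pre-mRNA both mimic retention. I will believe an upper band only if it persists after DNase, is absent without reverse transcriptase, and is stronger than in control cultures. I will sequence abnormal products and look for premature stops or a missing start codon.

Then I will quantify correctly spliced RNA against a reference transcript that stays stable during differentiation. Nonsense-mediated decay can leave a faint abnormal band despite substantial loss of normal message.

Finally, I will test fusion with a non-overlapping morpholino and check splicing of close paralogues. If our transcript is mis-spliced, the manuscript must say so. If it is normal in size and abundance, translation blocking becomes a reasonable interpretation.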